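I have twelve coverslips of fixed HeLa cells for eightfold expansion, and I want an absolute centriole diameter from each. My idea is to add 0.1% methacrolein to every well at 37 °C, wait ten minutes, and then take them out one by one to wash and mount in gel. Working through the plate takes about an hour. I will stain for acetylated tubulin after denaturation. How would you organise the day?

Stagger the additions so that every coverslip gets 7–10 minutes of methacrolein, followed immediately by two or three five-minute PBS washes. Anchoring continues while samples wait, and excess anchoring restricts centriole expansion. Expect rings around 15% narrower by 20 minutes, so your current plan would make size depend on handling order.

Pilot one coverslip, since the window rests on sparse evidence. Average roughly 20 end-on rings and divide by an independently determined native diameter for acetylated tubulin. Process the remaining coverslips once that ratio matches the swelling of the gel.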